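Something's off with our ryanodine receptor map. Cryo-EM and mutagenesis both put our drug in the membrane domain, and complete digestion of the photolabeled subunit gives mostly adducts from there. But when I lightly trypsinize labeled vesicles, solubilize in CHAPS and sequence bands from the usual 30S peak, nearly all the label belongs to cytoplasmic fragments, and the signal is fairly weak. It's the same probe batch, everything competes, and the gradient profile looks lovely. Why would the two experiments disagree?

Most likely you're losing the labeled membrane fragments, leaving minor cytoplasmic adducts to dominate a weak signal. Those can still compete, and the large cytoplasmic assembly can still give a lovely peak, since losing a tenth of the mass barely shifts it.

- The labeled pieces may separate from the complex after trypsin and CHAPS. Look in the upper fractions first, then the pellets. Sequence any competable bands, since receptor pieces can travel with other labeled proteins. To limit losses, use less trypsin, or purify before digesting and load the whole digest on the gel.
- They may reach 30S but aggregate, run off the gel or transfer poorly. Denature at 37 °C and use Tricine gels.

To distinguish these, split one labeled batch, with and without trypsin, and account for competable label in the input, CHAPS pellet, every fraction and the whole gel lane, including the well and dye front. Sum each fragment's competable label across fractions, correcting for the proportion loaded. Meanwhile, trust the complete digest, which samples the whole subunit.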